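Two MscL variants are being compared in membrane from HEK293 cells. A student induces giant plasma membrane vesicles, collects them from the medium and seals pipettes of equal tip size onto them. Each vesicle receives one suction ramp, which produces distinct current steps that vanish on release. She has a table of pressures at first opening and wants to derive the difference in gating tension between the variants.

Suction P across a patch with radius of curvature r generates tension rP/2 by Laplace's law. Adding membrane–glass adhesion γ gives τ = γ + rP/2.

This describes what the channel feels provided that the bilayer carries the load. On intact cells, the cytoskeleton probably shares it at first, so early partial responses can obscure variant differences and repeated ramps are needed. These detached vesicles lack an assembled actin cortex. The first ramp therefore serves, and the student can use her table as it stands.

A channel opening at tension τ₀ does so at P₀ = 2(τ₀ − γ)/r. With equal radii and adhesion, subtraction gives Δτ₀ = rΔP₀/2.

She should average the opening pressures for each variant, treating vesicles as replicates, and convert the difference and its confidence interval at 133 Pa per mmHg. For r = 1 µm, each 10 mmHg corresponds to about 0.67 mN/m. Absolute tensions also require γ, roughly 1.6–3.7 mN/m. Both estimates are approximate when tip radius stands in for patch curvature.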